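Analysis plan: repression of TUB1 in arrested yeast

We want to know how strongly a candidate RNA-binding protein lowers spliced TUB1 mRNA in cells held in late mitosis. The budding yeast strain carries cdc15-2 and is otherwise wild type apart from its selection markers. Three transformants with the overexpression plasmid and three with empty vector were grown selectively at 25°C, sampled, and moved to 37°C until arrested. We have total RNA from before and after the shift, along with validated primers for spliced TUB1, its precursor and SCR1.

We will compare overexpression directly with empty vector in the existing strain.

A temperature shift calls for a different design when it disables mRNA export, as in mex67-5. The nuclear exosome can then degrade trapped transcripts, leaving the control so depleted that further repression is hidden. The remedy there is to delete RRP6 and harvest while the control still has ample spliced RNA. Support for that remedy is limited and results differ between labs, so anyone using it should check that the deletion restores their target.

Our shift inactivates Cdc15, a kinase needed for mitotic exit. It does not block mRNA export, so there is no trapped pool to protect and no reason to delete RRP6. The analysis will proceed as follows.

1. Confirm the arrest from microscopy of each culture, looking for large-budded cells with separated nuclei.

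2. Treat the RNA with DNase and reverse transcribe equal amounts with random primers. Include reactions without reverse transcriptase.

3. Measure spliced TUB1, unspliced TUB1 and SCR1 separately by qPCR. Use dilution series to confirm that all readings lie within the quantitative range.

4. Divide each spliced quantity by the SCR1 quantity from that sample to obtain S.

5. Calculate repression as 1 − S(overexpression)/S(empty vector), pairing cultures harvested at the same temperature and time. This matching accounts for effects of heat and arrest that both cultures share.

6. Repeat the calculation for the 25°C samples. A constitutively expressed regulator is already acting before the shift, so repression during arrest must be read against that baseline.

7. Report each transformant's value, the mean and its uncertainty. Present precursor levels separately, because the ratio of the two forms reflects decay as well as splicing.

Lower normalised spliced RNA with overexpression will be read as repression in the ordinary way.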